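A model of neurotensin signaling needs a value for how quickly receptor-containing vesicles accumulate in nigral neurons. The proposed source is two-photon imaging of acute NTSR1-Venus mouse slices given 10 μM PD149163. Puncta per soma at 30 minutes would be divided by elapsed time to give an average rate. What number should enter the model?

Dividing by time assumes a start at zero, yet these slices hold puncta before stimulation. With starting count P₀ and net rate v, P₃₀ = P₀ + 30v. Hence v = (P₃₀ − P₀)/30, and every slice needs its own measured P₀.

Begin by trying recovery in the antagonist SR48692 (1 μM), withdrawn at imaging. Internalization still follows, but improvement is unconfirmed and carryover could distort onset, so compare ordinarily recovered slices from the same mice. Use the pretreated v if it is consistently larger, or if P₀ falls without a slower or smaller response. Otherwise, enter the ordinary-recovery value.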